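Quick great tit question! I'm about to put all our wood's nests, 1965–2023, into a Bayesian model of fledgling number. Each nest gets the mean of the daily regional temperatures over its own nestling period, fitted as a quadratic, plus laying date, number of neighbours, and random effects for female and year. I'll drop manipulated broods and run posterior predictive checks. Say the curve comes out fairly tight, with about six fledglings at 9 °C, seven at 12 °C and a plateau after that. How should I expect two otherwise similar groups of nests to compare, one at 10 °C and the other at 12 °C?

Both temperatures sit on the rising part of your curve, so this is mostly a matter of interpolation. A straight line from six fledglings at 9 °C to seven at 12 °C would give about 6.3 at 10 °C. A quadratic that levels off around 12–13 °C rises fastest at the cold end, though, so roughly half the gain comes in the first degree. That puts 10 °C nearer 6.5.

Before applying that to otherwise similar nests, I'd ask whether the curve could simply reflect warm years also being good years, perhaps with more caterpillars. That would require differences between seasons to be loaded onto the temperature term. Your year effect gives each season its own baseline, however, and with a whole wood's nests each year, those baselines should be well estimated. Nests within a season also meet different weather because their nestling periods differ, which gives the model direct comparisons within years. Laying date accounts for the general seasonal decline, and the female effect allows for repeat breeders. Combining the years is therefore no reason to discount the curve.

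For the exact figure, predict at both temperatures with laying date, neighbours and random effects held the same, and subtract within each posterior draw. That also gives you a credible interval for the difference. Individual broods will vary by several chicks, so the groups will overlap a lot even with well-estimated means.

Expect the 10 °C nests to average roughly 6.5 fledglings and the 12 °C nests about seven, an advantage of about half a chick per nest for the warmer group.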